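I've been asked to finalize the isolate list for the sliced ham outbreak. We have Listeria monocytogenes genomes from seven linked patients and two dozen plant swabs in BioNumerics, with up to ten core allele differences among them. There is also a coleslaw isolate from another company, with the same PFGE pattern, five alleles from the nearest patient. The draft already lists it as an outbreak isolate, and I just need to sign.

What does five alleles actually tell me? It passes the seven-allele rule, but this lineage could live in both factories without any current connection. With members up to ten apart, an outsider could easily sit at five. A UPGMA dendrogram wouldn't reassure me, because it assumes equal rates and could join the coleslaw before the most divergent ham isolates.

I need to know whether it lies inside the clade formed by the swabs and linked patients. I'll take summary calls, which combine assembly-based and assembly-free results, and ignore missing loci pairwise. Assembly-free calls alone might lose the few loci that matter. Then I'll run neighbor joining with known unrelated PFGE matches added, rooting on an isolate of the same sequence type with a different pattern.

Evidence for how reliably this works is thin, so I'll check that the known outsiders stay outside and repeat with whole-genome MLST. If the coleslaw falls outside, I'll list the variants separating it from every member. My signature waits for that and the traceback.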